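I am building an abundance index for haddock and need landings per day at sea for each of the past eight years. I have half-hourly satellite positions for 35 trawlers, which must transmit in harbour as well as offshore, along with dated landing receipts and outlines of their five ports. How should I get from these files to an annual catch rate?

Most people would cut the tracks at the port outlines and divide landings by the resulting days. But units go silent despite the rules, and roughly one trip in eight can lack an in-port record at one end. Missed calls merge trips and add dock time to effort, so changes in reporting could resemble changes in abundance. Flagging gaps leaves that effort unknown, so repair the trips first.

Remove impossible positions, tabulate gaps by year and location, and give each port a zone that excludes fishing and passing traffic. For gaps near port, calculate spare time = gap − (d1 + d2)/v, using the distances to port before and after the gap and transit speed v. Split where a boat vanishes inbound, returns outbound and had time to stop. Tune thresholds per port against known trips, and corroborate calls with receipts.

Time each end at the dock, adding distance divided by speed for small zones or the mean gap-free transit for large ones. Drop fragments of about four records or fewer and inspect unusually long trips. Then divide annual landings by annual days.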